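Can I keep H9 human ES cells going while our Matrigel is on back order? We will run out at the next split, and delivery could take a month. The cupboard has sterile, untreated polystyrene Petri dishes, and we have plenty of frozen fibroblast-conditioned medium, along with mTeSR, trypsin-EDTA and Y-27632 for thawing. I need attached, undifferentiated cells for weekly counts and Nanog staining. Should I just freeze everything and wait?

Accepted answer: Freeze a backup, but you can keep working with those Petri dishes. It is natural to expect only floating clumps in them, yet sparse human ES cells attach and renew themselves there when given conditioned medium and continuous ROCK inhibition. This is established in H1, and people handling H9 have had similar experience.

Make a single-cell suspension and plate roughly 10,000 cells per cm² in your fibroblast-conditioned medium plus 10 µM Y-27632. Do not withdraw the drug the next morning as you would after a thaw. It belongs in every medium change.

Leave the mTeSR aside unless you can coat with poly-D-lysine. In day-to-day use, cells in that medium fail to stick to untreated dishes even with the drug.

You will see mostly separate cells, growing a little more slowly than usual. Do not discard them for lacking colony morphology, because cells grown this way retain Nanog and Oct3/4. Chromosomal stability has yet to be shown, so include a karyotype check. Set up the dishes at your next split and trypsinize every 3–4 days.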